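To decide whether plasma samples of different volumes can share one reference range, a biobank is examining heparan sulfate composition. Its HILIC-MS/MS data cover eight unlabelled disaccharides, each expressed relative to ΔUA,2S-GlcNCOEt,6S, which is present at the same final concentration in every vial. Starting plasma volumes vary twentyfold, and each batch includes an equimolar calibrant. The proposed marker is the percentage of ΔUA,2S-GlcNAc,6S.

The natural first calculation is amount = C × R_sample/R_calibrant, where C is the calibrant amount and R is the area ratio. This assumes that zero analyte gives zero signal.

Suppose instead that an injection contains analyte amount n and internal standard amount Q. The standard gives area kQ, but it may also contribute bQ to the channel of its closest relative, which here is the marker. With analyte response a,

R = (an + bQ)/(kQ) = mn + R₀,

where m = a/(kQ) and R₀ = b/k.

The background therefore mimics an extra amount, bQ/a. This stays fixed as plasma volume falls, inflating the marker's percentage in small samples.

Setting n = 0 shows that blanks containing only internal standard measure R₀. Subtracting it from sample and calibrant, then dividing, cancels m:

n = C × (R_sample − R₀)/(R_calibrant − R₀).

This estimate is semi-quantitative and needs C well above background. Subtraction leaves the blanks' standard deviation s, so amounts below about 3.3s/m count as not detected.

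Since b cannot be assumed, measure replicate blanks for each lot, check whether background area scales with Q, and minimise Q while retaining precision. Combine volumes only where a diluted plasma pool gives a stable corrected percentage.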